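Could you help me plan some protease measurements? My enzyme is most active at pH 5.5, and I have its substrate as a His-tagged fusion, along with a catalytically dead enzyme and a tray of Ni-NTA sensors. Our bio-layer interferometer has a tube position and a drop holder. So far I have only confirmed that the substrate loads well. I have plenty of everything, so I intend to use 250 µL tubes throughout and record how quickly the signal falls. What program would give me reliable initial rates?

I would change one thing above all: put the last wash and the digestion in the 4 µL drop holder.

At your pH, the His tag holds less firmly to Ni-NTA. In a tube you can expect to lose a few percent of the substrate each minute without any enzyme, and that looks just like cleavage. In a drop, net loss essentially stops. The likely reason is that escaped substrate stays close enough to rebind, whereas the untagged cleavage product cannot.

Make one buffer for the baseline, washes and enzyme dilutions, leaving out any blocking protein your enzyme could digest. Set the shaker to 2200 rpm.

1. Take a baseline for 30 seconds in a 250 µL tube.
2. Load from a 4 µL drop until saturated. Start with 14 µM for 60 seconds.
3. Remove excess protein with 60 seconds in a 250 µL tube. The trace will sag, and you should move on anyway.
4. Give the sensor 30 seconds in a fresh 4 µL drop of buffer. After the transfer shift it should run level. This also keeps that shift out of your rate.
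5. Exchange the drop for 4 µL of protease.
6. Fit from roughly 2 to 10 seconds, shortening the window if it curves. Calculate −Δsignal/Δtime in nm/s and subtract any blank rate measured in a drop. The slope from step 3 does not apply here.

Run buffer alone and your dead enzyme first, for the full measurement time. Drop stability rests on a few short runs with one substrate family in high salt, and rebinding has not been tested directly. If your blanks keep falling, as they may with chelators or lower pH, change the capture chemistry.

Then use a dilution series to find where rate is proportional to enzyme, keeping the loading equal. Limit drops to about five minutes because they evaporate. Some signal will remain after digestion, since the tagged fragment stays bound. For Km and kcat you will need another assay, as the surface substrate concentration is poorly defined.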